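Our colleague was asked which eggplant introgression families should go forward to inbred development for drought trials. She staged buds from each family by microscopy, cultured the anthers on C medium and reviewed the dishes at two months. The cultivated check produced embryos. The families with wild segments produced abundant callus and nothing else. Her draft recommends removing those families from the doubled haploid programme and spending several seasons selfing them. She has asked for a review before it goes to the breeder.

The rejected families callused freely at the right stage, and they were offered only one induction medium. That establishes failure on C medium, with its 2,4-D and kinetin, but leaves their capacity to form embryos open. The successful check cannot settle this, because genotypes differ in the medium they need.

Before committing to years of selfing, she should compare C with half-strength MS (2.2 g/L, with vitamins), 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Three replicates of 15 anthers per genotype on each medium make a suitable pilot. Both sets should receive eight days at 35 °C in the dark, followed by 25 °C with 16 hours of diffuse light and regular transfers on R medium. Callus-only genotypes can give direct embryos in about a month this way, although the evidence covers just one family.

She should then rank the families by normal embryos per plated anther on their better medium, tallying callus separately and confirming microspore origin with flow cytometry and markers. The cultivated check can remain on C.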